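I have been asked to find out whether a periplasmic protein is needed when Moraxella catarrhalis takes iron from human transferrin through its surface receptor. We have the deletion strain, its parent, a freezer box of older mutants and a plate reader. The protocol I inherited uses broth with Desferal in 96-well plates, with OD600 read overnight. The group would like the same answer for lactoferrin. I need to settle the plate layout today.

Most people would take the least Desferal that keeps protein-free wells flat, then add transferrin. But flat wells only tell me that the broth's own iron is unavailable. Transferrin probably sheds some iron that other transporters collect, so even a strain with a dead receptor pathway could grow normally. I would then call an essential gene dispensable.

So I need receptor deletions from that box: tbpA for transferrin and lbpA for lactoferrin. I will run each beside the parent across a Desferal series, with buffer and non-host transferrin controls, and keep only concentrations where the receptor mutant stays flat and the parent grows strongly. Lactoferrin grips iron more tightly, so it gets its own series. Agar thresholds may not carry over to broth.

My deletion then goes at both ends of each range, in six replicates, with the receptor mutant on every plate. If it fails only at the top, I will suspect a supporting role, since heavy chelation can make an accessory gene look essential. Complementation and double mutants would check that.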